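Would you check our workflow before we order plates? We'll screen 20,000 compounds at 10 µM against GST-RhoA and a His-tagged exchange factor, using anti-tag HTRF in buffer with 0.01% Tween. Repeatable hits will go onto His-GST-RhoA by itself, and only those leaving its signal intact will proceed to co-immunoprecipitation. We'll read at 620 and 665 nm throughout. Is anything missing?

One step requires a hit to do nothing to a sample containing its own target. That is a risky demand in any screen, because binding can change a protein's behaviour even when its partner is absent.

With a dual-tagged GTPase, true binders can lower the HTRF signal. The reason is uncertain, although GST dimers may allow transfer between molecules, and ligands may change how these associate. Your filter could thus remove RhoA binders while passing compounds that never touch RhoA, and the co-immunoprecipitations would never reveal the loss.

What's missing is a tag-only control, since inhibiting His-GST-RhoA doesn't make a compound an artefact. Prepare His-GST now. Find the His-GST-RhoA concentration that reproduces your primary signal, and use both controls at that concentration, in the same buffer with the same antibodies. Keep every repeatable hit until it has a dose response in all three assays, and inspect the 620 nm channel for optical effects.

Exclude those that hit His-GST in the same range as the primary. Treat those that inhibit His-GST-RhoA but spare His-GST as possible RhoA ligands, and before co-immunoprecipitation, measure their binding to GST-free RhoA by SPR or thermophoresis, alongside the hits flat in both controls.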